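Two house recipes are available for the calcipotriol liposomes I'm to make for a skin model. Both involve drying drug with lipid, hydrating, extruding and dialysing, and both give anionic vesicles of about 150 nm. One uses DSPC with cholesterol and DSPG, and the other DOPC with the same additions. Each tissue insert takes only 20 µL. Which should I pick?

These recipes match on the outside but differ in the interior where the drug must sit. When that interior is inhospitable, washing leaves good-looking particles with little in them.

The doubtful interior is DSPC's, whose saturated tails probably crowd out guests of this kind. With only 20 µL to apply, I couldn't compensate for a weak stock, and might wrongly call the drug inactive.

What I know concerns its relative, calcitriol: about 2% stays in DSPC/cholesterol and about 60% in DOPC/cholesterol, with either charge and with little difference in size or zeta potential. Calcipotriol may not follow those numbers, but nothing here demands a rigid membrane. I'll start with DOPC, run reversed-phase assays of drug and lipid before extrusion and after dialysis, and confirm that 20 µL carries the intended dose.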